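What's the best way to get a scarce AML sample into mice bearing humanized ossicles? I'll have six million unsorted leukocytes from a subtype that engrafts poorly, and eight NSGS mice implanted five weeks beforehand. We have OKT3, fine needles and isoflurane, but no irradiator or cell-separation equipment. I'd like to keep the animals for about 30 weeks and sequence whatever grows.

Best answer: Your only means of eliminating unwanted cells is a coating, which may work differently depending on where they land. A coated cell in the circulation passes through organs that remove it. One lodged in a niche may be left alone long enough to recover and divide. Delivery and purging therefore have to be chosen together.

That is the probable, though unproven, reason that patient T cells can expand when OKT3-treated AML goes straight into an ossicle or bone. A weak leukemia seems unable to hold them back. Injecting locally to economize on cells could thus cost you the mice, through graft-versus-host disease, before there are blasts to sequence. Experience across labs is mixed, so verify T-cell control yourself.

Go intravenous. It may feel wasteful, but AML colonizes established ossicles about as well from the blood, and needs no irradiation to do so. Incubate your six million cells with 6 µg OKT3 for 15–30 minutes. Without washing, inject about 0.7 million per mouse.

Weigh the animals regularly, and stain blood monthly for human CD45, CD3, CD33, CD34 and CD14. Human T cells should stay below 1%, and any mouse reaching that level needs closer welfare checks. At harvest, process each ossicle separately even if the blood is negative, and sort blasts from it for sequencing.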